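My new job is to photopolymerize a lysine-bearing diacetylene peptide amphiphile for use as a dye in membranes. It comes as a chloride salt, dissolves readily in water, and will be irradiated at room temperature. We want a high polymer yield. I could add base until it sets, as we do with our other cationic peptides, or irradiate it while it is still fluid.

Setting it means taking one variable to its extreme without seeing the middle, where yields often peak. I remember that quenching glutaraldehyde with lysine hydrochloride develops colour fastest at an intermediate dose. Piling in more slows it, probably through the accompanying salt.

Here base would strip the charge and force assembly. I suspect I could get a handsome gel with little polymer, then wrongly call the peptide unreactive.

Neutralizing charge does reduce polymerization in a glutamate-bearing relative, which reacts best as a liquid at pH 7, seemingly because the monomers need one particular alignment. That doesn't locate the optimum for a cationic molecule. I'll therefore start fluid, at 5 mM and pH 7 without extra salt, and include pH 5, pH 9 and the base-set gel. I'll follow each under the lamp for an hour, integrate absorbance from 400 to 700 nm, and narrow the pH range around whichever gives most polymer signal.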